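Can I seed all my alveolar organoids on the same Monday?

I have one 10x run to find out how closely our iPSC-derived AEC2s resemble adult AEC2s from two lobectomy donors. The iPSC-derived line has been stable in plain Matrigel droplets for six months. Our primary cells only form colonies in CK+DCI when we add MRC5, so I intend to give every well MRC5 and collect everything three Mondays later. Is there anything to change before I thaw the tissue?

Best answer: Yes, leave MRC5 out of the iPSC-derived wells. A week with those fibroblasts is enough to lower their SFTPC and send some into a KRT17-positive, KRT5-negative transitional state. Identical wells would therefore make your line look less like adult cells than it really is.

Use two seeding Mondays. Start the primary cells with MRC5 on the first, and leave them unpassaged. Two weeks later, plate your line alone at 400 cells/µL of Matrigel, including some feeder-free inserts to control for format. Capture everything the following Monday. Your line should reach similar confluence in those seven days, and holding it longer encourages KRT8 and KRT17 expression. Keep CK+DCI throughout and adjust the dates to your growth rates.

Save some donor tissue for an uncultured reference, and avoid sorting on an SFTPC reporter, which hides drifting cells. When publishing, acknowledge the unequal feeders and culture times. The fibroblast response has not been established across lines, but a week of coculture followed by SFTPC and KRT17 qPCR against feeder-free wells will test yours.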